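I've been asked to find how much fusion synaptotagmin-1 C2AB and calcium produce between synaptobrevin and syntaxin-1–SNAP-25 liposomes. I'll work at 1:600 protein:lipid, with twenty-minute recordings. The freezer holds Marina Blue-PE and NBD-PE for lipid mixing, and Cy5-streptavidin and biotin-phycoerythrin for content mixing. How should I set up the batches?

I have two unlike partners and must decide which gets which label. If I decide once, every repeat inherits that decision, and my scatter will omit whatever it contributes. Vaccine testing has a similar trap: antibody potency can differ between rabbit cohorts given the same vaccine, for unknown reasons, and reassaying one cohort's sera won't show it.

My cohort is the labeling arrangement. With C2AB, putting the dyes and Cy5-streptavidin on the synaptobrevin side can give strong lipid and content signals, and the reverse much weaker ones. I could call the same reaction efficient or feeble, with no assurance that either was right.

So I need both orientations before I read any amplitude as fusion. I'll make four batches, giving each liposome type either 1.5 mol% of both dyes plus Cy5-streptavidin, or biotin-phycoerythrin. After matching size, lipid, protein incorporation and probe spectra, I'll run the complementary pairs together with 5 µM unlabeled streptavidin outside. If they disagree beyond the spread between preparations, I'll show both and give no single fusion figure.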